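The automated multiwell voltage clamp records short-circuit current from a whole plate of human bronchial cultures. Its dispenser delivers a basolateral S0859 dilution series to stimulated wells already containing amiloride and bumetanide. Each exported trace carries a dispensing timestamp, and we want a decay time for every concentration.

The usual analysis fits from the timestamp, but this includes a brief S0859-evoked rise that mimics slow inhibition. The rise survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels.

1. Include CFTR-blocked wells at every concentration, because dose dependence is unknown.
2. Start each fit after their rise ends, to isolate the decline.
3. Subtract these controls instead only if they return to baseline, since a sustained fall is real inhibition.
4. If suppressing with CaCCinh-A01, confirm that the rise disappears and CFTR current survives, because neither is guaranteed.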